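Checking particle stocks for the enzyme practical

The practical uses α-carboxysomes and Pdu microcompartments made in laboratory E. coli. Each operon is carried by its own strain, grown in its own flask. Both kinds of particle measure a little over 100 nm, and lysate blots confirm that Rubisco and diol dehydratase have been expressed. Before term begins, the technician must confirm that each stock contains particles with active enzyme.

A quick single preparation could wrongly label an enzyme unpackaged if the cells made both compartments, since either protocol can miss the other type. Such cultures need splitting, both protocols, and both assays on each product. Our strains each make one type, so follow the routine.

1. Purify each culture by its matching protocol, because it holds no second population to overlook.
2. Assay carboxysomes for Rubisco and Pdu particles for dehydratase, because these are their respective cargoes.
3. Examine both stocks by electron microscopy, because broken particles can retain activity.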